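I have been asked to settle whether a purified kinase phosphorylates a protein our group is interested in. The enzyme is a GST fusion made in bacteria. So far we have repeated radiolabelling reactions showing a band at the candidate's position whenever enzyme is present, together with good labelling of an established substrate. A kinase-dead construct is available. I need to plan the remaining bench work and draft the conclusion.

A quick yes could credit the kinase with something only the fusion preparation does. GST might change folding or substrate binding, or carry along a contaminant. Whatever the cause, the entire candidate band can depend on the tag while the established substrate is unaffected. The positive control proves only activity, the dead mutant loses real and tag-enabled signals together, and other GST-based reports may share the problem. The comparison without GST therefore matters most.

1. I will split a single preparation, cleave one half, and remove free tag and protease. The other half gets mock treatment. A stained gel will show cleavage and integrity.
2. I will add a small-tag version, preferably also one from a different host, and run the dead mutant alongside.
3. I will test every form on both substrates with matching molar concentrations, reaction times and exposures.
4. I will titrate enzyme to find the linear range, then calculate R = (candidate − background) / (established substrate − background). A general loss of activity lowers both signals, whereas altered specificity changes R.
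5. If another kinase is known to modify the site, I will titrate it in parallel to judge efficiency. I will also try the candidate in its native form, such as its assembled complex.

With similar R across forms and an inactive mutant, I can report direct phosphorylation in vitro and give its relative efficiency. If cleavage removes only the candidate signal, I will call the activity dependent on the tagged preparation. If it removes both, I will suspect damaged enzyme. Any negative applies to these conditions, since a more sensitive readout or another substrate form might reveal activity.

The evidence for this artefact is narrow and does not tell me how common it is, and none of these reactions shows a cellular role. Today's draft will read, "The GST-fusion preparation phosphorylated the candidate; tag independence remains untested."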